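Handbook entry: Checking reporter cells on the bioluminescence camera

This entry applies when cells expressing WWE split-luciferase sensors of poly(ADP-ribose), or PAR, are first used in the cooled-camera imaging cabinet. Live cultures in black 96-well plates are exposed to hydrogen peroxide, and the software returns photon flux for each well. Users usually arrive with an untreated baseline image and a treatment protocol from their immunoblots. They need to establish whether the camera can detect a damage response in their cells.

1. Set the immunoblot dose aside. After 30 minutes, this sensor brightens from about 12.5 to 50 µM peroxide, and larger amounts suppress its output. Several hundred micromolar can leave functional cells looking unresponsive on any detector.
2. Plate 5,000–20,000 cells per well the day before, allowing about eight wells per condition. Include a matched line with the nonbinding WWE mutation R163A on the N-terminal fragment, because it reveals changes in light unrelated to PAR binding. A single T2A-linked vector keeps the two fragments at similar levels.
3. Apply vehicle and a twofold peroxide series spanning about 3–200 µM for 30 minutes. The 50 µM limit is known from only one cell line, so the series locates yours. If only one dose fits, use 50 µM, or 25 µM to stay further from suppression.
4. Exchange the medium for medium containing 150 µg/mL D-luciferin and image after four minutes. Keep the delay and camera settings constant, without saturated pixels, so that wells are comparable. One endpoint image suffices.
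5. Draw equal regions over the wells. Separately for each line, calculate fold change = mean treated flux / mean vehicle flux. This removes differences in baseline brightness.
6. Compare the lines at every dose. Brightening confined to the sensor indicates PAR. Dimming in both indicates interference and must not be recorded as PARP inhibition.
7. Adopt a dose below the point where the curve turns down. If wells darken as dose increases, reduce the peroxide before altering anything else. Dim wells may still contain plenty of PAR.
8. Verify that a PARP inhibitor reduces the signal and that inhibiting PARG, which degrades PAR, increases it. A blank blot at these doses does not contradict the camera, because blots are less sensitive.
9. Repeat the series after changing cells, density, medium, treatment time or luciferase, since each may move the window.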